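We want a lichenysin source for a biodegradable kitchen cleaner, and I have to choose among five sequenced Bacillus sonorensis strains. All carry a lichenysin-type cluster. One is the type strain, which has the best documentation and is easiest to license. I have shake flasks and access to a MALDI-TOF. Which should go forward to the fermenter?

Most people would take the type strain on the strength of its genome. Yet in the related B. licheniformis, type strain DSM 13 has the cluster and shows no lichenysin. If lack of expression is to blame there, a list of genes would never reveal it. That does not condemn my type strain, but it leaves all five as candidates.

I will culture them in Landy medium at 30°C together with an established lichenysin producer, whose product has been chemically identified. Each flask gets sampled at 24 and 72 hours for both supernatant and a cell extract in 50% acetonitrile with 0.1% trifluoroacetic acid. Lichenysin appears in both fractions. I will require fragmentation before accepting a peak, and give no credit for bacillibactin at m/z 883.4, 905.4 or 921.4.

A blank control means checking my procedure. With a positive control, a blank candidate goes down as undetected under these conditions. Only strains whose own spectra show lichenysin will advance to yield measurements, and the best of those gets the fermenter.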